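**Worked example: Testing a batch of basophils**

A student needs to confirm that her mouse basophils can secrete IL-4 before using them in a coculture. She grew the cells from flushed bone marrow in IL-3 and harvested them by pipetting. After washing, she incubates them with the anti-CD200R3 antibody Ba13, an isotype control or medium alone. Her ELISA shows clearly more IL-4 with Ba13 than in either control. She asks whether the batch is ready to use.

The batch passes, and the ordinary reading of the assay is correct.

Ba13 calls for caution when basophils are tested within an unsorted, enzyme-digested lung suspension. There, 1 µg/mL may fail to release IL-4, oncostatin M or LIF, although the cells express Cd200r3. The remedy in that setting is to stimulate FcεRIα with MAR-1 at 1 µg/mL and sample at 3 hours, while background is low and LIF is still raised. Findings differ among laboratories, so anyone working with lung should test the two antibodies side by side.

This student's cells came from marrow culture. They have neither resided in lung nor passed through a tissue digest, and Ba13 is an established stimulus for such cells. Moreover, the concern in lung is a false negative, whereas her cells have plainly responded.

She should finish the analysis as usual by confirming that the readings fall within the standard curve, subtracting the mean isotype value from the mean Ba13 value, and recording the difference with cell number and viability. She can then start the coculture.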